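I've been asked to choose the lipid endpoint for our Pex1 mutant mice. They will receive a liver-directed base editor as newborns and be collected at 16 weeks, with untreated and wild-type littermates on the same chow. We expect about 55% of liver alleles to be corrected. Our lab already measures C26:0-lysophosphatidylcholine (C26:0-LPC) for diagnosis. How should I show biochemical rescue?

Diet is the usual worry, but shared chow takes care of that.

More troubling is my urge to let one minor molecule speak for a whole family. Each pool settles at a level set by its own supply and removal, so a small one can stay put while the total drops. Here the total is all the C26:0 counted after hydrolysis, and the small pool is the LPC. If they part ways, our convenient assay would have me call a recovered liver a failure.

In these mice they do part ways, for unknown reasons. C26:0-LPC stays near untreated levels through 16 weeks, even in liver, while total hepatic C26:0, histology and gene expression approach wild type. I'll therefore base efficacy on total hepatic C26:0, supported by phytanic acid, pristanic acid and hepatic C27 bile acid intermediates. If we also run C26:0-LPC, I'll use the same animals and write down its own prediction beforehand: roughly zero reduction.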